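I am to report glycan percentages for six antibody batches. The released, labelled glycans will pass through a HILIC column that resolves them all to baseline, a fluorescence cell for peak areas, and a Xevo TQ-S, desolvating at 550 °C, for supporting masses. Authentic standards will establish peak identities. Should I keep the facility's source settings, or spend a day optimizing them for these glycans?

Overlapping peaks would be most people's first concern, but baseline resolution disposes of that.

What catches my eye is the meeting of fragile molecules with aggressive conditions, which can generate forms that the sample never held. Extra iron in an oxygenase assay can do this, probably by splitting the product's oxygen–oxygen bond, leaving an isomer to be identified in its place. In glycopeptide MRM on this instrument, heat, drying gas and capillary voltage can knock off sialic acid whatever the cone setting, inflating the smaller glycoforms.

For that to bias my percentages, though, the breakage must come before the measurement. My areas are recorded in the fluorescence cell, before anything reaches the spray, and my assignments rest on standards. Nothing in the source can change either. I will keep the facility's settings and report each fluorescence peak as a share of the total.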